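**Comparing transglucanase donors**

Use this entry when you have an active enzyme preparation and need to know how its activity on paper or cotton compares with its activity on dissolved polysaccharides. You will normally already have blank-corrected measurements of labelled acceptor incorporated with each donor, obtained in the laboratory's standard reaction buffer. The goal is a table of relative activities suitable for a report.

1. **Vary bovine serum albumin (BSA) on cellulose.** Use 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), at 20 µl per 20 mg. The customary 0.1% can leave activity badly underestimated despite linear rates, probably because fibres bind enzyme. Choose 3% if titration is impossible.

2. **Repeat with every soluble donor.** These should barely respond if the effect is at the surface. A general increase suggests stabilisation.

3. **Determine recovery at each concentration.** Hold enzyme on humid cellulose overnight without acceptor, elute for six hours, and assay on a soluble donor. Divide by a matched cellulose-free control. Adsorption remains unproven, and increasing recovery is your evidence for it.

4. **Tabulate ratios at the lowest near-optimal concentration for cellulose.** Record BSA and temperature, because both shift the ratio. Even these values do not predict activity in walls.

5. **Titrate untreated and 6 M NaOH-treated cellulose separately.** Accessibility can change activity roughly tenfold.

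6. **Screen activators in high BSA.** Otherwise, any protein that blocks binding could resemble an activator.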